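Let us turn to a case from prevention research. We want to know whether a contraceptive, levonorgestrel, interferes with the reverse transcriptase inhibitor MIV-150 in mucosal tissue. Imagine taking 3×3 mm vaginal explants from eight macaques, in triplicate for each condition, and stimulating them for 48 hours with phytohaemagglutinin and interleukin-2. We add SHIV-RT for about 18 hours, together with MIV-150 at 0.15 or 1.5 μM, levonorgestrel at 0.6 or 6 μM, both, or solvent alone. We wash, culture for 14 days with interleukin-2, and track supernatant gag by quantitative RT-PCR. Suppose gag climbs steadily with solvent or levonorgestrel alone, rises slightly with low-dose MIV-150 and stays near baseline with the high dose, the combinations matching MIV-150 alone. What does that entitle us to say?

We can say that MIV-150 suppresses infection dose-dependently in these explants, and that levonorgestrel does not detectably interfere at the concentrations tested. The low dose is especially informative, since protection is incomplete and any weakening should show as extra gag.

Could we be mistaking dead tissue for protected tissue? That would require substantial damage from an 18-hour exposure, yet levonorgestrel alone leaves replication intact, and MIV-150 inhibits reverse transcriptase at nanomolar concentrations, well below those expected to kill cells. Antiviral action readily explains what we see. With the combinations matching MIV-150 alone across tissue from eight animals, we have good evidence that the two drugs are compatible during direct mucosal exposure.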